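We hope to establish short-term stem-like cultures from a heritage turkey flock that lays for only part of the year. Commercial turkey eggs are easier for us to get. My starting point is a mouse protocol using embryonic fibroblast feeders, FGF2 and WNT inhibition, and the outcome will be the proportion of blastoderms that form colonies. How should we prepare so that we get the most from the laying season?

A colony count reflects the embryo, the medium and the feeder together. In stage X Rugao yellow chicken cultures with FGF2 and WNT inhibitors, the feeder makes a large difference: most or all embryos give colonies on STO fibroblasts, against about a tenth on primary mouse embryonic fibroblasts (MEFs). Adding a second inhibitor does not close that gap. For turkey, treat this as a risk to check before the season.

Inactivate STO with 10 µg/mL mitomycin C for two hours and freeze it. A day before seeding, thaw STO and your inactivated MEFs onto 0.1% gelatin at equal live densities. Pool dissociated cells from commercial turkey embryos and add one embryo's worth per well. As a first medium, try the chicken formulation of avian knockout serum replacement medium, 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Even in chicken, it lasts only about six passages.

Score colonies after two to three days. If both feeders fail, review their preparation, the medium, the embryos and your handling. Otherwise, repeat the comparison with spare heritage eggs and commit the rest to a feeder that works well.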